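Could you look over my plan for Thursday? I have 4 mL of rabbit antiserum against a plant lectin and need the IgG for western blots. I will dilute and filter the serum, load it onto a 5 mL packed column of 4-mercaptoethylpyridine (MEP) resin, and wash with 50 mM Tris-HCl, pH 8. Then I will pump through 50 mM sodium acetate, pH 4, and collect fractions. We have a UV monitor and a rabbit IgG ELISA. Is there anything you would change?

Keep your eluent. Weak acetate becomes a concern when MEP particles are eluted as a concentrated batch, around 20 mg/mL. There, one small portion of buffer meets a lot of adsorbent, most antibody can stay bound, and about 0.5 M acetate may be needed.

You are pumping through a packed column. Fresh buffer continually brings the bed toward pH 4 and carries released antibody away, so the usual 50 mM is the right starting choice. Stronger acetate could cost you purity.

1. Load the serum and wash with Tris until the UV trace settles. Skip water rinses, which may strip rabbit IgG.
2. Elute with 50 mM acetate, pH 4, until the effluent reaches that pH and the peak has passed.
3. Neutralize the fractions promptly and check them for albumin by SDS-PAGE before pooling.
4. Using your ELISA, divide eluted IgG by the amount loaded minus that in the flow-through and washes.

Experience with MEP differs between laboratories, so confirm recovery with that calculation before discarding any fractions.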